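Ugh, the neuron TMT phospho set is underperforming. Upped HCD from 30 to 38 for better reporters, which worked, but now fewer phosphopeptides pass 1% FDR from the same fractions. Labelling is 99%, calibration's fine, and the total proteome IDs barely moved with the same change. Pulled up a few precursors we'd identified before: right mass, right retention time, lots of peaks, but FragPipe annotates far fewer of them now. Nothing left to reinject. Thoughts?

The higher energy is probably stripping phosphoric acid from your fragments, leaving peaks that your search isn't matching. That fits the unaffected total proteome, and much of it may be recoverable from the existing files. In a few of those spectra, look for peaks 97.977 Da below the expected phosphorylated b and y ions (48.988 for doubly charged ones).

If they're there, re-search using MSFragger's labile mode. Set mass offsets of 0, 79.96633, 159.93266 and 239.89899 on STY, with delta mass localisation on and a fragment remainder mass of -18.01056 to represent the loss. Remove variable phospho, since few fragments retain it at this energy, though with TMT keeping it costs only a little. Keep your fixed TMT settings. If you start from the labile phospho workflow, you'll need to add TMT. Report mass shifts as variable modifications and validate with Percolator. Compare the old and new searches on one fraction at 1% FDR, counting localised sites as well as peptides, and check that the offset identifications reach the quantification tables.

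MaxQuant, which scores phosphate losses by default, is a good fallback, as is Comet with a 97.9769 neutral loss on the modification. If the unmatched peaks are mostly small or internal fragments instead, the peptides were overfragmented and re-searching will recover less.

Expect localisation to improve less than identification, since phosphate loss resembles water loss from an unmodified residue. Place the sites with PTMProphet in lability mode, leaving out the phosphoric acid loss for that reason. Next time, try stepped energies around 30 and 38, or SPS-MS3 if available.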